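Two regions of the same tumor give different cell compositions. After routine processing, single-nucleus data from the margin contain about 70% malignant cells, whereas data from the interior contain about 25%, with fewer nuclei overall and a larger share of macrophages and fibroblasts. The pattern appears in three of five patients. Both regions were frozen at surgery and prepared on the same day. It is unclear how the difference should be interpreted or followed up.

The likeliest explanation is a hypoxic or necrotic interior, with fewer viable malignant cells and more macrophages and scarring. Dying tumor can yield nuclei with high mitochondrial counts, so a routine 5% cutoff may have discarded many malignant ones. Treat 25% as provisional.

1. Compare QC losses by region, then recluster with a trial mitochondrial ceiling near 50%, keeping count floors. Subcluster the high-mitochondrial nuclei, rescue those with clear lineages or the tumor's copy number changes after ambient correction, and recalculate fractions. Check hypoxia genes such as CA9 and VEGFA.
2. Have a pathologist score necrosis, fibrosis and tumor cellularity on adjacent sections from all five patients. Agreement with your fractions supports a real difference. Cleaved caspase-3 staining and good RNA integrity favor death within the tissue over preparation damage.
3. If sections show abundant viable tumor missing even from unfiltered data, suspect isolation losses and try gentler lysis or spatial profiling.

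Before claiming macrophage or fibroblast enrichment, count stained cells per area, since losing malignant cells inflates every other share.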